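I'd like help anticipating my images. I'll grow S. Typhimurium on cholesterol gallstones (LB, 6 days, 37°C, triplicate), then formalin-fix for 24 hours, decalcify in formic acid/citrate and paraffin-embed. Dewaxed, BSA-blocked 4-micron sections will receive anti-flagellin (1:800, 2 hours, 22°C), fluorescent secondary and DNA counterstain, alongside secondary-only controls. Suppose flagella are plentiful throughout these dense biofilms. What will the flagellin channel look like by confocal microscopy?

The step that most changes your specimen is the solvent processing. Ethanol and xylene dissolve cholesterol, so much of the stone will disappear during embedding and dewaxing. The biofilm is already cross-linked by then and its protein won't dissolve, although it may fold or lose fragments once unsupported. That should affect its outline more than its staining. Any remaining bile pigment may autofluoresce, which your secondary-only sections will reveal.

Formic acid also deserves thought, because acid dissociates native flagellar filaments. However, yours will have had 24 hours in formalin, which should hold the flagellin in place even if fine structure suffers. Fixation can mask epitopes, but flagellin is highly repetitive and generally remains antigenic in formalin-treated Salmonella. Nearly all the recognised epitopes would have to be lost to erase an abundant signal, which is unlikely unless you have a fixation-sensitive monoclonal.

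Poor antibody penetration could give a falsely bright rim on an intact biofilm. Here, though, a 4-micron section exposes the base, middle and surface equally, and two hours should be ample to label them.

I would therefore expect clear flagellin fluorescence throughout the retained biofilm, well above the secondary-only control. It should look like a somewhat uneven haze or mesh, with specks and short strands around and between the DNA-stained cells. Individual flagella are only about 20 nm wide and will be tangled and cut, so few will be traceable. The stained band will probably border a largely empty space where the cholesterol was.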